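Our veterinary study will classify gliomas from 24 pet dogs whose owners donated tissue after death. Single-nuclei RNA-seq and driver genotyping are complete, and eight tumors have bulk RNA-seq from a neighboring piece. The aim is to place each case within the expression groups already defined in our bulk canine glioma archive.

The primary analysis will use neoplastic nuclei only. Pooling everything would add neurons, normal glia and immune cells in proportions that need not reflect their contribution to bulk RNA, potentially drawing cases toward archive samples rich in normal brain.

We will identify neoplastic nuclei by combining markers with inferred copy number, then sum their raw counts per dog without integrating across animals. All-nuclei sums will be secondary, and neoplastic fractions will be reported.

Each set will be quantile-normalized to the archive's log distribution. Gene offsets, calculated as mean observed minus genotype-predicted expression, will be subtracted. Profiles will be centered on the archive's clustering genes, projected into its unchanged embedding and labeled by their neighbors. Sparse cases will be resampled and left unclassified if unstable.

This approach has had mixed results across laboratories and needs validation in canine glioma. We will therefore compare both constructions with the eight bulk partners and check whether any archive group depends chiefly on immune or stromal expression. Unless those checks argue otherwise, neoplastic calls will take precedence.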